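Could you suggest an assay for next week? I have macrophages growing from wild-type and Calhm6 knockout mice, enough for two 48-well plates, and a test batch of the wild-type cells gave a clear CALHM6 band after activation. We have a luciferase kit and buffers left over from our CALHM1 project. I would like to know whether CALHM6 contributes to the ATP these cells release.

Keep both genotypes in ordinary calcium-containing medium. Give resting cells 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 together, the last to slow ATP breakdown. Controls receive only the inhibitor. Leave the medium unchanged for three hours at 37°C, assay the supernatants, and subtract the knockout's rise over its control from the wild type's.

Skip the calcium-free buffer from your CALHM1 project. Brief calcium removal gives no detectable CALHM6-dependent release even with a strong band, probably because the protein stays inside cells until recruited to the surface.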